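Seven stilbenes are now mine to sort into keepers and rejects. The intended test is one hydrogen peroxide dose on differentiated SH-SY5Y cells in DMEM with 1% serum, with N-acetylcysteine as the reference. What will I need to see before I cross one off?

I'll need more than a flat DMEM result. Carnosic acid gives one in these very cells, despite protecting at the same dose in Neurobasal/B27, where viability falls about twice as far. My reference rescues in both media, so its success settles nothing about my negatives.

I'll rerun those stilbenes in both media, using antioxidant-free B27, several peroxide doses and 5 µM carnosic acid for comparison. I'll read viability and lactate dehydrogenase leakage, and judge rescue where peroxide alone does equal harm. Protection in either medium makes a stilbene a keeper.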